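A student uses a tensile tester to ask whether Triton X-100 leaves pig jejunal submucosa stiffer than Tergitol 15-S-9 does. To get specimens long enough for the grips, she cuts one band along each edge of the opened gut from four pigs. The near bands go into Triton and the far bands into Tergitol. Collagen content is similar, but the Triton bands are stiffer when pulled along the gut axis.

**1. Can she attribute the extra stiffness to Triton?**

She cannot yet. Smooth and wrinkled regions lie alongside each other in this tissue, so opposite edges may have supplied different materials. Their responses can also differ: Triton may stiffen smooth tissue severalfold lengthwise while hardly affecting wrinkled tissue. Matching collagen content does not establish equivalence.

**2. How should she prepare and analyze the next specimens?**

She should identify the regions by eye, photograph them, cut along their boundary and record thickness. Each region from each pig should supply randomly assigned specimens to both detergents. She then subtracts Tergitol stiffness from Triton stiffness for each pig, region and pulling direction, and reports mean differences with confidence intervals across pigs. Evidence on the regional effect is limited, so she should also compare regions under the same detergent.

**3. Could her leftover bands still rank the detergents by cell survival?**

No, because they carry the same confounding. Smooth tissue can lead wrinkled tissue by tens of percentage points in day-7 endothelial viability, enough to put the worse detergent first.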